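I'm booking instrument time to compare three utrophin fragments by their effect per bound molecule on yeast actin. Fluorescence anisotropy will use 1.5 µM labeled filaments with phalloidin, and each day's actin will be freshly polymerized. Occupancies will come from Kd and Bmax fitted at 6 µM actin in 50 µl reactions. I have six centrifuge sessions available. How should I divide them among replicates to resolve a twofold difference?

Aging actin would ordinarily be the scheduling concern, but making filaments daily deals with that. Before counting replicates, look at the conversion that all of them will share: binding is characterized in a concentrated mixture and then projected onto a dilute one. If fitted constants don't hold across such a move, every repeat is displaced alike, and replication only narrows the error bars around the wrong value.

There is limited evidence of this with myosin-binding protein C. At fivefold lower actin, one fragment can achieve only about half its projected occupancy, even though a related fragment meets the projection. The mechanism is unknown, so I can only suspect it for utrophin on yeast actin. Yet an error that large in one of your fragments would halve its apparent effect per molecule, producing the very difference you hope to resolve.

Use the sessions to measure every fragment's occupancy at 1.5 µM actin, with the anisotropy assay's label, phalloidin, buffer and temperature. Raising the volume to 200 µl preserves the amount of actin per pellet. Rotor space permitting, give two sessions to each of three independent preparations, covering all three fragments over their full titrations. Don't economize by validating just one fragment, or by relying on a depletion correction to convert the 6 µM results. Account for depletion in the new fits, and pair each preparation's anisotropy with its own 1.5 µM binding data.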